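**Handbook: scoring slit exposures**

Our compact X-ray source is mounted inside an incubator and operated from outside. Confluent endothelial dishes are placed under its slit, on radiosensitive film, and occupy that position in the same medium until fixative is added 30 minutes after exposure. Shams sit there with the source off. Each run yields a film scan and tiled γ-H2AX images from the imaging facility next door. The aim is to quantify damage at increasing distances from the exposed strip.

Use ordinary sham subtraction for these runs.

1. Note where the dish was between exposure and fixation. Moving live cultures in that interval can lower bystander damage, probably by diluting messengers that cells use to relay the signal. Our dishes stay under the source, so no handling adjustment or extra control group is needed.
2. Draw the border at two thirds of maximum film intensity, so that distances have a consistent origin. Confirm that a dose at the film's detection limit gives no response, since undetected radiation could otherwise mimic bystander damage.
3. Group nuclei by distance and compute 100 × positive nuclei / total nuclei. Percentages allow bins with different cell counts to be compared.
4. Subtract the matching sham percentage, because some nuclei stain without irradiation.
5. Inspect a subset at high magnification to confirm that positive calls reflect foci.
6. Report the profile as the undisturbed response, giving the dose and fixation time so that others can compare like with like.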